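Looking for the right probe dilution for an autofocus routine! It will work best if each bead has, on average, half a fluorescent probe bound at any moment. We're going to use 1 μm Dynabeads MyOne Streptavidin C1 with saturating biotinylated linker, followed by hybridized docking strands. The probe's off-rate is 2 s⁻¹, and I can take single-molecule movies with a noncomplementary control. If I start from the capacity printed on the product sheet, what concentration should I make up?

**Accepted answer:** That starting point would leave your beads dark nearly all the time. With this loading procedure, C1 beads display roughly a thousandth as many accessible sites as their nominal capacity, so you would dilute about a thousandfold too far.

Get the site number from a movie. Try 500 pM for 30 minutes at 100 ms per frame, reducing the concentration if spots overlap. For each bead, link detections across consecutive frames into events and subtract the control, giving E. Assume k_on = 10⁶ M⁻¹ s⁻¹, the DNA origami value. At those settings there are about E/0.9 sites. Then simulate binding with your 2 s⁻¹ off-rate to find the site number N that returns E.

At low occupancy, the mean number of bound probes is N × k_on × c/k_off. For your target,

c = 0.5 × k_off/(N × k_on).

If N were 2,000, for example, you would need 500 pM. N may not be the true molecular count, which is why the on-rate must be identical in both calculations. Make up the concentration given by your median N.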